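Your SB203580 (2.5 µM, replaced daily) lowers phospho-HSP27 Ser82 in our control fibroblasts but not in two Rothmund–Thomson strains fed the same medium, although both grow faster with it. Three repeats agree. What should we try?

My best bet is that the drug is working and the readout is misleading you. In Rothmund–Thomson fibroblasts, Ser82 can stay phosphorylated while p38 is blocked. Check p38's direct substrate instead by blotting for total MK2 in vehicle and drug cultures of each strain, resolving 45 to 50 kDa well. Activated MK2 is the upper band of a doublet, and should disappear with drug while the lower band remains. A vehicle lane without a doublet is inconclusive, so include anisomycin (30 µM, 45 minutes) to locate the shift.

There are three possibilities:

1. Another kinase maintains basal Ser82 phosphorylation. If the upper MK2 band goes but phospho-HSP27 stays, p38 is inhibited. Use MK2 as your readout, and don't raise the dose to remove the HSP27 signal. The kinase responsible is unknown, as is any link to RECQL4 loss.

2. Inhibition is incomplete or fades between feeds. If the upper band persists, give a control and both strains 0, 0.5, 2.5 and 10 µM for two hours, with and without anisomycin, and add a sample taken 24 hours after your usual feed. If 2.5 µM works at two hours but not at 24, the pathway is rebounding, so standardise harvests shortly after feeding. I wouldn't raise the long-term dose automatically, since off-target effects increase.

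3. The blot is hiding a decrease. Stressed or senescent fibroblasts can carry more HSP27, so normalise to total HSP27 and run a twofold lysate dilution series to check for saturation. You can do this now with leftover samples.

Faster growth doesn't itself prove p38 inhibition, because SB203580 also hits kinases including RIPK2 and CK1. Repeat the growth comparison with an unrelated inhibitor, such as VX-745 or BIRB 796, at the lowest dose that blocks MK2 activation. If it reproduces the benefit, p38 is the likely explanation. If it blocks MK2 without helping growth, suspect an off-target effect, and use p38α knockdown to settle it.

Match confluence and use young, cycling cultures throughout, since young controls and nearly senescent patient cells can differ regardless of genotype.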